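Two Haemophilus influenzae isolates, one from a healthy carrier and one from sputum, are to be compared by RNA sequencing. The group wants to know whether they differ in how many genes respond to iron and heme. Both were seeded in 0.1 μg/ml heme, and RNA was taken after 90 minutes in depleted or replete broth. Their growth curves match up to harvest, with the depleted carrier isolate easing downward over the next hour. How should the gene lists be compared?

Start from how a gene gets onto a list. Its change must stand out against variation between replicates, so erratic RNA can alter the list without any difference in regulation.

Next consider where that variation comes from. H. influenzae cannot make heme from scratch, so depleted cells depend on what they carried over from seeding. That reserve probably runs low before plating shows any loss. RNA can thus be unreliable at maximum counts, and the carrier isolate's mild decline puts its 90-minute samples in question. The remedy has to come at seeding, before any sequencing.

1. To vary the reserve, seed each isolate at several heme concentrations, including 0.1 and 2 μg/ml, in brain heart infusion with 10 μg/ml NAD for two hours at 37°C.
2. To limit carryover, wash once with phosphate-buffered saline containing 0.1% gelatin. Transfer about 2 × 10⁷ CFU/ml to broth with NAD and 150 μM deferoxamine, omitting heme.
3. Since death is a late signal, count every 30 minutes through 150 and treat any reproducible fall as a warning.
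4. Since the RNA failure has never been well quantified, directly compare total RNA and target yields across independent cultures at each sampling time.
5. To show that starvation still works, require hitA, tbp1 and hxuC to rise severalfold and subside after iron and heme return, with ompP2 unchanged. Use 2^(−ΔΔCt), where ΔCt is target minus gyrA Ct and ΔΔCt is depleted minus replete ΔCt.
6. Identify each isolate's lowest concentration that passes all three checks.

Finally, milder starvation may itself shorten a gene list by reducing secondary stress responses. Raising heme for only one isolate would confound strain with treatment. Prepare fresh RNA from both at a shared, validated concentration, possibly 2 μg/ml, and compare those lists using identical thresholds.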